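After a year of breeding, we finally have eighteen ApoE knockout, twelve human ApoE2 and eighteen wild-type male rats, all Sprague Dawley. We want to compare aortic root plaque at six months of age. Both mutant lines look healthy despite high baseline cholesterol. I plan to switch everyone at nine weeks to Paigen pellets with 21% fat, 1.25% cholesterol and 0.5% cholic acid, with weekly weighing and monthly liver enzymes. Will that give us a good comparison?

High cholesterol on chow means your mutants already struggle to clear lipoproteins. Those pellets probably overwhelm what capacity remains. You could lose every knockout within two weeks, seemingly from waterlogged lungs, and the ApoE2 rats on a similar timescale with fat emboli, while the wild types carry on for months. Weights and liver enzymes may give no notice.

I would keep this cohort on chow, which gives knockouts mild root lesions by your endpoint. Should you need more, give a reduced-fat or cholate-free feed to a few rats of each mutant line for a minimum of four weeks first. Not every lab sees the same mortality, so this is how you check your colony, though it cannot exclude later losses.

Look at respiration and activity at least twice a day. Draw lipids at baseline, about day five and weekly. Persistently steep increases mean stopping the diet, and labored breathing means euthanasia. Edema or emboli at necropsy rule the feed out.

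Whichever you choose, keep chow animals of all three genotypes and compare mean percent plaque area in the root.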